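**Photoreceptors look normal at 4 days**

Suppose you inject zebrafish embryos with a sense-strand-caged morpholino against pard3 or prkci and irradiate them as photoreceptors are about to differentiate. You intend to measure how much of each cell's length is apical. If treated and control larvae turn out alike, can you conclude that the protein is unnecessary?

**Interpretation.** You cannot conclude that yet. Uncaging at roughly 42 hours post fertilization (hpf) or later gives little or no phenotype, though this hasn't been documented systematically. Stain for the target protein first.

**Remedy.** Repeat with at least 20 minutes of UV at about 30 hpf, keeping injected, unirradiated siblings as controls. Expect the apical fraction to fall below half its usual value. You will also lose around half the rods with pard3 or three quarters with prkci, so check layering and the number of scorable cells.

**If that age is unsuitable.** Expose embryos at 30 and 42 hpf, with and without pigment suppression. Stain them and unexposed controls after 10 and 22 hours. Slow loss at both ages favors a long lead. Loss after late exposure only in unpigmented embryos means light delivery needs improving. Fast loss with defects only after early exposure suggests an earlier developmental function.

Treat the normal-looking result as inconclusive, and default to 30 hpf for the repeat.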